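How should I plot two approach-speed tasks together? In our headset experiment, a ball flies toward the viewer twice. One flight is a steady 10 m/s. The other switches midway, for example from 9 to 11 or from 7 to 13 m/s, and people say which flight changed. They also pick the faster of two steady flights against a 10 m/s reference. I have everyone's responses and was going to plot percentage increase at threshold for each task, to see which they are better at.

Measure both percentages from the 10 m/s reference. Your 9 to 11 flight should count as (11 − 10)/10, or 10%.

Calling it a 22% increase describes the ball correctly, but spoils the comparison. A viewer who never notices the switch can still see that one ball arrives at 11 and the other at 10. If that person's ordinary threshold is 10%, your plot would show them as more than twice as bad at detecting change. Most of that comes from counting the entire step, and the rest from dividing by 9. Even someone who efficiently compares the changes within both flights would need an entire step about 1.4 times their ordinary threshold, given equal, independent noise on each estimate.

Refit using final speed minus 10 for changing flights and test speed minus 10 for steady ones. Stay in m/s for both, without mixing in retinal expansion rates. Take thresholds at the same accuracy, divide by 10, and plot those, showing the entire step separately.

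A within-person ratio of change to steady thresholds whose confidence interval sits above 1 suggests a real cost. A ratio near 1 fits the arrival-speed strategy without proving it.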